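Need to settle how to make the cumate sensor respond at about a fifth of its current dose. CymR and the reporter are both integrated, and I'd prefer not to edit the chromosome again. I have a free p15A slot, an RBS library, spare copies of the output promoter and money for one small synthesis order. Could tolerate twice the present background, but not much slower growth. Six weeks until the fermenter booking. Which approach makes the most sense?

I'd put a CymR decoy array on p15A. Lowering free repressor should trade some background for sensitivity, though fivefold within your limit isn't guaranteed.

- Order about ten bare CuO operators with varied spacers now, checking that the vendor accepts the repeats. Avoid arrays of your output promoter, whose transcription can slow growth. Promoters also make weaker decoys per site for TetR, though only a side-by-side test would settle that for CymR.
- Assemble 10, 20 and 40 sites by week three.
- In week four, compare cumate curves, background and growth against empty p15A, and keep the smallest array that works.
- In week five, confirm performance and array stability in fermenter medium.

As a fallback, build a small RNA against cymR from oligos in parallel. If you only need more signal at low dose, put an output promoter and reporter on p15A and tune it with your RBS library.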